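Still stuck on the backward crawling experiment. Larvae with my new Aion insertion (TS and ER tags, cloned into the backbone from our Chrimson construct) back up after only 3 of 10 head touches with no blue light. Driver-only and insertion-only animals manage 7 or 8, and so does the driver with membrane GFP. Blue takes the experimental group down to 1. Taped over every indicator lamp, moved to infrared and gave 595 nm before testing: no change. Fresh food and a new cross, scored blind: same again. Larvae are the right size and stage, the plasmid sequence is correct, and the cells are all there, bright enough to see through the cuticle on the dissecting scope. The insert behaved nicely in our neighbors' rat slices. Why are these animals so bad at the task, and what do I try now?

With stray light excluded, my best bet is too much Aion. Check your backbone, since Chrimson vectors often carry 20xUAS and translational enhancers. With TS and ER tags, Aion needs less expression, and 20xUAS can impair unlit behavior even though blue still inhibits. The mechanism is uncertain, possibly dark leak or protein overload.

Start rebuilding now with 5xUAS and no enhancers (pUAST-attB, same landing site), or request 5xUAS-Aion-ts-mScarlet-ER. While you wait:

- Raise siblings with and without retinal. Rescue without it points to channel activity, while no rescue suggests overload or retinal-independent leak.
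- In parallel, reduce expression by rearing at 18°C or using a weaker driver. If development is affected, tub-GAL80ts with a day at 30°C before testing should help. Match control temperatures.

The right level may differ in your neurons, so look for 7 or 8 responses in darkness, falling with blue and recovering after 595 nm. If lower expression fails, request the original UAS-Aion without TS and ER, or use GtACR1 if continuous light is acceptable.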